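A patch of Pichia yeast can stain just as darkly for a secreted protein without methanol, its inducer, as with it. My reading suggests that the gene is probably slightly active anyway, and that a strong producer deposits enough protein over several hours to saturate the stain.

I see the pattern again in a bacterial plasmid that resists cloning although its genes are uninduced. They import benzoate and couple it to coenzyme A, and faint expression probably exhausts that small, vital pool. Apparently a residue matters whenever the source is strong or the response sensitive.

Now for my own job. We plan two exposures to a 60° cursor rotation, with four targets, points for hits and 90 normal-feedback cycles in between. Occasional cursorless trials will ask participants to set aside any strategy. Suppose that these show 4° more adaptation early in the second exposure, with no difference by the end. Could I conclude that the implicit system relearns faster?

My instruction is the withheld inducer, and a participant who remembers the solution is the strong producer. Aiming differs most early on, so a modest share persisting into probes would give exactly this temporary gain. Leakage is an inference, but I couldn't exclude unchanged or even reduced implicit adaptation.

The yeast assay can use a strain without the gene as its blank. I can't delete a strategy, but I can remove the reason for one. I'll clamp the cursor 15° off target in both exposures, tell participants that they can't control it, and have them always reach straight. Ten no-feedback cycles will follow each exposure. Washout feedback can itself take a few degrees off later aftereffects, so I'll interpret a smaller second response only beside a first-exposure group with matched normal-feedback practice.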